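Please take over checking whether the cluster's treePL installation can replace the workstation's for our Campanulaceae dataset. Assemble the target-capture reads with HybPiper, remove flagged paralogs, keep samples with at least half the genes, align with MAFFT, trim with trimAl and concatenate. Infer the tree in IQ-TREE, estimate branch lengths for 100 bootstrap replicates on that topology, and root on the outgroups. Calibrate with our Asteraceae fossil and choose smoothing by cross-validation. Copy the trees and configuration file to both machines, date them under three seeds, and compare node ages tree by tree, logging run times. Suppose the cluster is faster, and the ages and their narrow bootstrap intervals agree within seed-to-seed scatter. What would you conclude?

What matters for replacement is whether the two installations give equivalent answers from identical inputs. Assembly errors, undetected paralogs, missing genes and concatenation could all affect the tree or its branch lengths. Those steps happen before the files are copied, however, so they cannot create a difference between the machines.

The Asteraceae fossil lies outside Campanulaceae and needs an appropriate node among the retained outgroups. Relying on one external calibration could bias the absolute ages, but both installations receive the same constraint. Similarly, the narrow bootstrap intervals reflect only sampling variation in branch lengths on a fixed topology, which is often small for a long alignment. They omit uncertainty in the fossil, topology and rate model. That would matter for a claim about when the family diversified, but it does not weaken a software comparison.

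A more relevant risk is that treePL's stochastic optimisation could hide a discrepancy, or that different compilers and numerical libraries could produce small differences even with the same seed. Running three seeds provides a practical measure of ordinary scatter, and comparing nodes tree by tree across 100 replicates should expose a consistent shift that overlapping intervals alone might conceal. Sharing the configuration also holds smoothing constant, so different cross-validation choices cannot confound the comparison. Run times may vary with cluster load, but that affects convenience rather than the ages obtained.

On the supposed results, the cluster installation can replace the workstation's for dating this dataset with these settings, giving equivalent ages in less time. The risk of a meaningful undetected difference is low, so the switch can go ahead as planned with good confidence.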